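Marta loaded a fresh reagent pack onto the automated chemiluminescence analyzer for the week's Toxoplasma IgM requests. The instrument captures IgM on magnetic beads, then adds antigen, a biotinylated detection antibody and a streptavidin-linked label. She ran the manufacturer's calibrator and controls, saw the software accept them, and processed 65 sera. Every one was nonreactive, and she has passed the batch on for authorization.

Review: Authorization should wait. Beads and light depend on the same binding chain as a capture ELISA. If the calibrator and positive control are biotinylated IgM, they pick up the label directly and glow even when faulty antigen or detection antibody leaves every infected patient nonreactive.

Marta should ask what those materials contain and rerun the batch with a negative serum and an independently confirmed, weak Toxoplasma IgM serum. Release the results only if the latter is reactive in that run. Otherwise, reject the batch and retest with a working pack.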